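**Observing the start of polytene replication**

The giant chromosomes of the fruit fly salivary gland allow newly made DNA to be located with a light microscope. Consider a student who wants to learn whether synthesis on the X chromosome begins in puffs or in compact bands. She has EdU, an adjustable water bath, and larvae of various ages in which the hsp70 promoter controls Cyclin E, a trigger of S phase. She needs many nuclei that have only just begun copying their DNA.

She should set the bath to 35 °C and warm the larvae for 30 minutes. Nuclei then enter S phase within about 20 minutes of one another. The familiar 37 °C treatment gives a later, more ragged start, probably because it halts general transcription and cells resume at unequal rates. The animals should be almost ready to pupate, when little natural replication remains to confuse the picture. After they return to room temperature, dissection at 70 minutes catches the first entrants, and dissection at 90 minutes finds nearly all in early S phase. A short time course should confirm this schedule for her stock.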